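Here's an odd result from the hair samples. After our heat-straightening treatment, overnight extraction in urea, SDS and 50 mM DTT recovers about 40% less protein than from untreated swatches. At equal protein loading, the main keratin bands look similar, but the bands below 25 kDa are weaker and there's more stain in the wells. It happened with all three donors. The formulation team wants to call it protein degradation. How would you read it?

I'd read it as heat-induced crosslinking. Lower recovery with more material in the wells suggests that protein has become insoluble, whereas degradation would usually give weaker keratin bands and smearing below them.

- Most likely, heat has converted disulfides into lanthionine and lysinoalanine links, which DTT cannot break. The small, often cysteine-rich keratin-associated proteins would be especially vulnerable, explaining the loss below 25 kDa. Alkali promotes this, and aldehydes in the formulation can add other crosslinks.
- Denatured or coated fibers may just extract more slowly. Re-extract the residue in 5 M urea, 2.6 M thiourea and 200 mM DTT at pH 8.5 and 50 °C. Recovering the missing protein would favor this explanation.
- Some fragments could have washed out or run off the gel. Check the treatment rinses for peptides and run a Tricine gel.

The best deciding test is amino acid analysis of extract and residue, normalized to starting hair weight, with lanthionine and lysinoalanine requested. Crosslinking predicts that the missing protein remains in the residue, with more of both markers. Next time, also load by equal hair mass and include heat-only and formulation-only swatches at a couple of iron temperatures where applicable.

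For now, I'd give the team the wording “reduced protein extractability, consistent with heat-induced crosslinking.”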